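A rule learned on one class of things treats that class's peculiarities as universal. Consider cholesterol leaving macrophages. With human serum, much of it exits through the transporter ABCA1. With mouse serum, the human expectation is severalfold too high, possibly because the particle that accepts cholesterol from ABCA1 is scarcer.

Or consider clumping coated plastic beads with dissolved polymer. Extrapolate from long chains to short ones and you predict far too little polymer, so every trial tube may stay dispersed. Small coils possibly slip into the coating. In each case, the prediction stays too close to the familiar example.

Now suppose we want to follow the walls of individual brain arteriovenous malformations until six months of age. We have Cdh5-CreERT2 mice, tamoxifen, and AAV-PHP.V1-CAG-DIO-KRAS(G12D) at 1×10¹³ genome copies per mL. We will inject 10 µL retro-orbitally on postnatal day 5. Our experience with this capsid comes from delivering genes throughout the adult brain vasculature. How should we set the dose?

All our experience belongs to another population and purpose, so any estimate drawn from it will resemble it too much. Adult delivery stands where human serum and long chains stood. It needs many cells transduced, whereas we need a handful of initiating events, and neonatal endothelium may be particularly receptive. As with the beads, a whole trial series could miss, although ours would be too high and would cost animals.

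Work backward from the lesion count. Even 1×10⁹ copies gives nearly sixty, while about 3×10⁷ gives roughly two and lets mice reach adulthood. Dilute the stock 1:100, then 1:10, then three parts to seven, in PBS with 0.001% Pluronic F-68. Give 100 µg tamoxifen subcutaneously in the same session. These figures have slender support, so bracket that dose with 1×10⁷ and 1×10⁸, checking lesion spacing and six-month survival.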